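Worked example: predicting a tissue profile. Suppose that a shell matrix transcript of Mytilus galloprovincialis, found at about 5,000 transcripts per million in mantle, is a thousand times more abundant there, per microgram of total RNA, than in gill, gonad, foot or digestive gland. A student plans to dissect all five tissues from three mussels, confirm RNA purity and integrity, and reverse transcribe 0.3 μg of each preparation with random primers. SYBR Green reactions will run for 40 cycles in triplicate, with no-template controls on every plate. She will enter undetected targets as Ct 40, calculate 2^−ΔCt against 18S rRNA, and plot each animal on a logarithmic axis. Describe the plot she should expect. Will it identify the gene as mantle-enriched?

Let's start with what SYBR Green sees, which is any double-stranded product. Genomic DNA could supply one, and neither purity ratios nor no-template controls would reveal it. If the transcript were absent from gill, we might still get a late Ct there. If it were absent everywhere, we would see low, scattered values with no consistent mantle peak.

Could that background hide our enrichment? Roughly, 0.3 μg of total RNA holds a few billion mRNAs, so we have tens of millions of target copies in mantle and tens of thousands elsewhere. Even 5% DNA contamination adds only about ten thousand haploid genomes. Allowing for incomplete reverse transcription, that could lift the low tissues a few-fold, far short of closing a thousandfold gap. These copy numbers should also amplify well before cycle 40, so the substitution rule is unlikely to be used.

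Next we should consider the dissection, because mussel gonad extends into the mantle. If just 1% of our gonad RNA came from expressing mantle, its value would rise about tenfold. Mantle would still lead by about a hundredfold, but we should take gonad well away from the shell-forming epithelium.

Finally, random primers copy 18S well, but it is so abundant that it can disturb baseline fitting. We can dilute the cDNA consistently for that assay, and an error of a cycle or two is small beside the ten cycles we expect.

So yes, the plot will identify the gene as mantle-enriched. We expect three mantle points about three log units above the other four tissues, corresponding to a ΔCt about ten cycles smaller. The low tissues should be detectable, with some scatter and perhaps a raised gonad point. We would want melt curves and no-reverse-transcriptase controls before quoting the exact ratio or calling those low signals real expression.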